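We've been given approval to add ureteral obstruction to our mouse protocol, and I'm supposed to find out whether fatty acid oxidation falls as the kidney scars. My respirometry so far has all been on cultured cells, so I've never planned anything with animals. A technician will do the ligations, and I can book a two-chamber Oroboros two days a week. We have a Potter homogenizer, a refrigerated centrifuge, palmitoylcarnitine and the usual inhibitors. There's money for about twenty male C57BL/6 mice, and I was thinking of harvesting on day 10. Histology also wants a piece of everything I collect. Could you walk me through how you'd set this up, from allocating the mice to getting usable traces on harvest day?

I'd compare obstructed with sham kidneys at day 10, using fresh cortical homogenate. It needs little tissue and avoids the selective losses of isolating mitochondria from scarred kidneys.

1. Use four mice for piloting, two of them obstructed, then randomize eight to obstruction and eight to sham at 8 to 10 weeks old. Bank contralateral kidneys, but don't use them in place of shams to save mice. They take on extra filtration and share the injured animal's circulation, and their mitochondria can be impaired too, which would shrink or hide a real fall.

2. Stagger surgery so that each of four harvest days has two mice per group. Kill each when the chambers are ready, alternating groups and allowing two hours apiece.

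3. Have MiR05 with fatty acid free BSA, malate, ADP, cytochrome c, pyruvate, glutamate and succinate ready. Air calibrate at 37 °C each morning.

4. Drain and weigh the kidney. Fix a central transverse slice for Sirius red, freeze some cortex, and homogenize about 20 mg in 1 mL ice-cold MiR05 with six to eight gentle strokes.

5. Run duplicates, starting at 2 mg tissue per 2 mL chamber. Obstructed samples may need two or three times more, which the pilot will settle.

6. Add 0.1 mM malate and 2.5 mM ADP, then 20 to 40 µM palmitoylcarnitine. That increment is your fatty acid oxidation readout. Titrate it in the pilot, since excess damages membranes.

7. Follow with 10 µM cytochrome c, then 2 mM malate with 5 mM pyruvate and 10 mM glutamate, then 10 mM succinate, 0.5 µM rotenone and 2.5 µM antimycin A. Wait for plateaus and keep oxygen above 50 µM. A cytochrome c response above roughly 15% in shams suggests rough homogenization.

8. Subtract the antimycin rate and report flux per wet weight, per citrate synthase activity (freeze leftover homogenate), and relative to the rate with all substrates.

Flux per milligram will probably fall simply because tubules are lost, so those ratios tell you whether the defect is selective. Palmitoylcarnitine bypasses CPT1, so to test that step, substitute palmitoyl-CoA plus carnitine in the second chamber.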